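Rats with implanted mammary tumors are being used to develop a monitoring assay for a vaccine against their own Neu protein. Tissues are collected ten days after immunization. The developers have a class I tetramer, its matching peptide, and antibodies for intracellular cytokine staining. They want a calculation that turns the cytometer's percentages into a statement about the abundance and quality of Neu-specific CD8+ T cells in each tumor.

Let N be the true frequency of specific cells. Tetramer detects a fraction a, those with enough receptor density and affinity for stable binding. Stimulation detects a fraction b, those making any measurable IFN-γ. After background subtraction, the readings are T = aN and G = bN.

The tempting functional fraction is therefore G/T = b/a, which equals b only if tetramer misses nothing. For newly primed cells recognizing self antigen in a tumor, a can fall below b, since hours of plentiful peptide trigger even poor binders, and faint producers still count. The procedure follows from this.

1. Both readings must share the same N, so divide each tumor, and matched blood, between assays. Perfuse before removing tumors to limit circulating cells.
2. Measure T without stimulation. Measure G after five hours with about 1 µg/mL peptide, with brefeldin A present for the last four. Keep CD3-low and CD8-low events, since responders downregulate both.
3. Plot both frequencies and calculate T/G = a/b. A value under one in tumor but about one in blood points to local tetramer undercounting. N cancels, so the ratio gives only relative detection, and the true total stays unknown.
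4. Saturating peptide conceals poor sensitivity, so run tenfold dilutions. Normalize each sample to its top dose and confirm a plateau. Lower tumor values at intermediate doses mean reduced functional avidity.
5. A positive gate conceals weak output, so compare IFN-γ intensity, TNF-α coproduction, and CD107a among responders across tissues. Include spleen, as blood may be partly impaired.
6. Digest some spleen like tumor to expose processing artifacts. Measure surface receptor on unstimulated cells, because the ratio cannot separate density from affinity.

The supporting evidence is narrow and comes from mice, and the mechanism is inferred. High-affinity receptors or prolonged exhaustion may reverse the direction. No correction factor is established, so measure the gap in these rats.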